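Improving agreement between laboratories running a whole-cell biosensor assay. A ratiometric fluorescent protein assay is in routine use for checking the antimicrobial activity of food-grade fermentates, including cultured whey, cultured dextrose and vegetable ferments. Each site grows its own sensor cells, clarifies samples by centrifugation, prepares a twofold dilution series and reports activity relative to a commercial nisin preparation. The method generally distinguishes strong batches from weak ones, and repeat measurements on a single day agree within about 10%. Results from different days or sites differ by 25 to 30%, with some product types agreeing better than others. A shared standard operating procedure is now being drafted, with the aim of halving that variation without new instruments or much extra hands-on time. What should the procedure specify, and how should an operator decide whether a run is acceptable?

Standardise the sensor cells, the calibrant and sample pH first. With 10% repeatability, most of the variation lies between runs, and the product dependence suggests matrix effects. I would specify the following:

1. Use one master cell bank, with fixed medium, harvest OD, washing, final density and holding time. Cross-check OD readings between sites. Frozen single-use cells are better still if they validate against fresh ones.
2. Share one nisin lot, dissolved in 0.02 M HCl and frozen in single-use, low-binding tubes. Report nisin-equivalent IU per gram.
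3. Extract samples at pH 2.5 to 3 before centrifuging at a fixed force and time, because nisin otherwise leaves with the solids. Bring the clarified extract to assay pH with NaOH just before use. Even mixed 1:1 with strong buffer, acidic, lactate-rich samples can erase a pHluorin sensor's two excitation peaks and may skew the ratio either way.
4. Dilute in one buffer containing 0.01% Tween 80, with a minimum dilution for each product that keeps wells within 0.1 pH unit. Where organic acids still interfere, use matrix-matched standards.
5. Fix the plate type, temperature and time to reading. Subtract cell-free sample blanks from each channel, and normalise to untreated and fully permeabilised controls.
6. Run duplicate series and calculate relative potency from four-parameter logistic fits in one locked template. Twofold endpoints alone could explain much of your scatter.
7. Include a shared, aliquoted control fermentate on every plate.

Accept a run when the control fermentate is within 25% of its assigned value, Z′ is at least 0.5, both raw channels are well above background, and the standard's EC50 is within its control chart limits. For pHluorin, also excite every well at 440 nm and require a reading below the mean of those at 400 and 480 nm. Wells without that trough need a pH check and retest, whatever their ratio. Accept each sample when at least two valid dilutions fall between 20 and 80% response, their corrected potencies agree within 20%, and duplicates agree within 20%. A failed control means repeating the plate, whereas a failed sample needs further dilution and a nisin spike, with 80 to 120% recovery.

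Treat these limits as provisional and tighten them after about 20 runs. Acid may not affect every product, so compare sensor spectra with raw and neutralised samples of each once. Before issuing the procedure, have every site test blind samples of each product on three days, aiming for an overall CV of 15% or less.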